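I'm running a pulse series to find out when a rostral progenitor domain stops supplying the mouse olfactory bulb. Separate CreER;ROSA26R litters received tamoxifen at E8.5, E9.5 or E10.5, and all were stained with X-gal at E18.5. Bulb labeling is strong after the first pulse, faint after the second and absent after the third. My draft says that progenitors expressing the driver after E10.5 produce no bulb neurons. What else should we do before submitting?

Your cutoff rests on an empty bulb, which could reflect a change in fate, poor recombination or descendants that fail to express lacZ.

Start with the E10.5 pulse itself. Collect embryos about two days afterward and see whether the progenitor domain is well labeled. Each dose marks cells over roughly the following 12 to 48 hours, so date your window accordingly. Recombination is the leading suspect because suitable drivers let ROSA26R label the bulb and most adult forebrain neurons.

Next, repeat the series with Tau-lox-STOP-lox-mGFP-IRES-nLacZ, keeping dose, harvest age and section levels the same. It reports only neurons, so retain ROSA26R for viewing progenitors. There are qualitative, unexplained signs that ROSA26R leaves some Fgf8-CreER and Fgf17-CreER descendants unmarked even at E18.5. Findings are mixed across laboratories, and this cross tests whether your line is affected.

If Tau reveals bulb neurons after the last pulse, withdraw the cutoff. If both bulbs are empty despite good recombination, write that neither reporter detected a contribution with that driver and pulse.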